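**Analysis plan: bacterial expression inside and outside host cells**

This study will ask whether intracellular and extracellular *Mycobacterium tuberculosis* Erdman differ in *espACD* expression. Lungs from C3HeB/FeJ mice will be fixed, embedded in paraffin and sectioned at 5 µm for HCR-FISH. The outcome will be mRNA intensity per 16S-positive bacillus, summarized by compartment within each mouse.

**Preparation.** Retrieval by heat alone yields rRNA signal but omits bacilli from the count. Stepwise envelope pretreatment recovers more and supports operon detection in both compartments. It comprises amylase with pullulanase (1 hour), 1% SDS (15 minutes, room temperature), proteinase K (10 minutes), achromopeptidase (40 minutes), 0.2 M HCl (2.5 minutes), trehalose dimycolate hydrolase with lysin B (2 hours) and lysozyme (1 hour). Incubations will contain 200 U SUPERase·In per 100 µL and run at 37°C except as noted. Retrieval will follow at 95°C for 15 minutes.

**Scoring.** Bacilli will be outlined from rRNA. Absent mRNA will not be interpreted in late lesions with faint rRNA.

**Decision rule.** Because findings are not uniform across laboratories, we will first assess lysozyme/achromopeptidase on our blocks, probing 16S, a transcript known to be expressed there and a negative control. Clear, specific mRNA will justify keeping that treatment. If rRNA appears largely alone, we will confirm the full sequence's gain on an adjacent section, with matched mountant and imaging, and apply it to every mouse.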